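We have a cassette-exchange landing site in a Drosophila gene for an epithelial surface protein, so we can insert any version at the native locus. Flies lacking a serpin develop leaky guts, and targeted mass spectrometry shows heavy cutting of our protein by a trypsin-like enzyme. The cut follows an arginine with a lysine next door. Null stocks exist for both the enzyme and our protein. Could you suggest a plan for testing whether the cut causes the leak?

Build the cassette with one substitution, glutamine in place of the arginine at the cut. Leave the lysine. Although removing both is just as easy, it may barely improve resistance and can cripple the protein, giving you leaky guts for a new reason.

Next, put your null stocks to work. With the serpin present, compare homozygous edited flies with wild type and both nulls for lifespan, gut histology and dye leakage. Do this even if expression, localization and any dimerization look perfect, because a badly defective protein can pass all three. Set the allele aside if it behaves like the substrate null. If it behaves like the enzyme null, some processing is probably required.

Then cross into the serpin mutant and quantify cleaved and intact protein in gut tissue, watching for cuts at nearby positions. Add substitutions only if considerable cutting survives. Read out rescue at an age when serpin mutants already leak but the allele alone is still harmless.

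I am extrapolating from a single mouse protein, and your glutamine allele may itself prove partly defective.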